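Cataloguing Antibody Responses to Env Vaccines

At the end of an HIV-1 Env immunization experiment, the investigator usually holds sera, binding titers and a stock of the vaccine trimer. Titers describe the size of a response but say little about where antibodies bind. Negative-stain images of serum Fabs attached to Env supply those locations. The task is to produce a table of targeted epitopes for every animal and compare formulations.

Each entry in such a table begins as Fab density shared by many particles. A response becomes visible only when enough of its antibodies remain attached to intact trimers through purification and classification. The table thus depends on the probe as well as the serum.

Although the vaccine trimer seems the natural probe, it can overlook responses, notably those against the fusion peptide and other conserved gp41 sites. A related trimer can reveal them, perhaps because fewer strain-specific antibodies bind or fewer trimers fall apart. It can also lose gp120 responses. For this reason, examine every animal with both.

Begin by choosing a stable, native-like trimer absent from the immunization schedule. Favor one that preserves the sites of interest and reacts with the sera in ELISA. Similarity of around 85% at the amino acid level is a guide rather than an established optimum.

Prepare one tube per probe for each animal, containing 15 µg trimer and 0.5–1 mg Fab. Incubate overnight, isolate complexes by size exclusion, and collect similar particle numbers, treating all groups alike. Score epitopes and disassembly separately for each tube.

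Next, credit each animal with every epitope seen on either probe. This is its minimum repertoire. Compare formulations using both the individual maps and the combined list. When the second probe erases a difference, the groups may differ only in which antibodies dominate or are detectable.

If a serum neutralizes another strain, map it on that trimer too, and verify assignments with mutant pseudoviruses. Test consequential negatives by competition or epitope-mutant binding, and write "not detected with these probes."

This practice rests on little evidence, and its mechanism is unconfirmed. Repeat the matched complex to gauge sampling variation, and consider further probes while new epitopes keep appearing. One probe may suffice when only dominant responses matter or sera do not cross-react.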